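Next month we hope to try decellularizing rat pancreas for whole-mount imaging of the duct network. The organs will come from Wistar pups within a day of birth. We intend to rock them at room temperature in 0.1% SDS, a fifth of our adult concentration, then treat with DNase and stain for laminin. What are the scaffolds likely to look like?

Much depends on whether the part you keep has ever had to stand unaided. A fine network that develops around tightly packed contents may owe its shape to them. Withdraw them, and it can sag even if the solution does it no chemical harm.

Your network is neonatal matrix, and weaker SDS will still take away the cells within it. Newborn mouse pancreas collapses in dilute alkali, probably for this reason. I cannot be certain that rat tissue in detergent behaves likewise, but I suspect you will get shrunken, laminin-positive clumps with flattened, interrupted ducts. Those could easily be misread as a poorly connected network.

I would test crosslinking before the detergent touches the tissue. In the mouse alkali method, a short exposure to the carbodiimide EDC preserves lobules and basement membranes without preventing cell removal. Make it fresh at 5 mM in 0.1 M MES, pH 4.7, agitate the newly dissected organs in it for 5 minutes at room temperature, and rinse thoroughly. Split one litter into native tissue, SDS alone, and EDC followed by SDS. If the protection carries over, the last group should show open ducts and unbroken laminin. Stain for nuclei, cytoplasm and E-cadherin too, and reduce the EDC exposure if it makes them persist.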